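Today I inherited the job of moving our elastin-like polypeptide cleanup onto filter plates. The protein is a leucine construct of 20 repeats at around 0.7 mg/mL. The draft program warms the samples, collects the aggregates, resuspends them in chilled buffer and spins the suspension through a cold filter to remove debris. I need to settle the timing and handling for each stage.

I must bath sonicate the suspensions on ice before that last spin, trying 30 minutes first, and cut every warm wait. Chilling works for long chains, but short, hydrophobic ones can persist as aggregates well below where they formed, particularly past about 0.4 mg/mL. A filter could remove those just as pelleting would, leaving me clear filtrate with little product.

The evidence from different labs is inconsistent, so I will try a few wells and compare filtrate with retained material on a gel before fixing the program.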